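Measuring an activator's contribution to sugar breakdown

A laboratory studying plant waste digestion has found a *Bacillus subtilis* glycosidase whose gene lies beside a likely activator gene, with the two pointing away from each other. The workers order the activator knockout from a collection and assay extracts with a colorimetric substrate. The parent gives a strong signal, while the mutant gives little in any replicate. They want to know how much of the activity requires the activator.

Collection strains are made by replacing everything between two homology arms, chosen from the gene boundaries accepted at the time. If those boundaries were wrong, a neighbor's promoter or first codons may be lost too. Activity then collapses in every replicate, even if the activator contributes nothing.

Before interpreting the assay, locate the construction primers' homology arms in the parent genome, or sequence both cassette junctions. Compare the removed interval with the current annotation on both strands, including coding sequences, ribosome binding sites, promoters and regulator binding sites.

If the glycosidase gene or its control region is damaged, report a combined disruption that cannot measure regulation. Build a narrower deletion inside the activator's coding sequence, spare the intergenic region, and sequence the junctions. Assay it beside the parent and a glycosidase knockout.

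The dependent fraction is (parent − clean activator knockout) / (parent − glycosidase knockout), provided other enzymes contribute equally in all strains. Confirm by supplying the activator alone on a plasmid, which should rescue a clean deletion but cannot repair a broken target.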